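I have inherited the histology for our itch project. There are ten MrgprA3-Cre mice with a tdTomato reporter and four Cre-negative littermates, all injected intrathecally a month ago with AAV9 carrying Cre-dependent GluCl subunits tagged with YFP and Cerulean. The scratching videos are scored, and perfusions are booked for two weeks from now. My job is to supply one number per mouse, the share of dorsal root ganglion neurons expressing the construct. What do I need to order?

Ordinarily I would buy a GFP antibody, but channel-bound tags delivered this way can be too faint to call even after staining. I would probably miss cells and blur any link with scratching. That warning is only anecdotal, so I can stain adjacent sections to check, but my main count should come from mRNA.

I therefore need an RNAscope kit, an eGFP probe that matches our tags, and both control probes before perfusion day. I'll cut RNase-free cryosections, apply peroxide and protease, hybridise for two hours at 40°C, amplify, develop and label neurons. The positive control tells me whether the RNA is intact.

The negative probe sets my bar, which is its mean neuronal intensity plus two standard deviations, at unchanged microscope settings. I want the fraction clearing that bar among 300 or more neurons per mouse.

I must keep those four littermates, since only injected Cre-negative tissue measures leak. I'll also check tdTomato overlap and the cord. My column heading will say "mRNA for either subunit", because I won't have shown functional channels.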